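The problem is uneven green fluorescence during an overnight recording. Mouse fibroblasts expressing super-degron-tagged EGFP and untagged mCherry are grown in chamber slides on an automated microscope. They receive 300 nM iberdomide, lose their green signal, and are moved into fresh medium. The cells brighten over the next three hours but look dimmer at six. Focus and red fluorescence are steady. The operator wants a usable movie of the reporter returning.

Repeat the treatment at 10 nM before changing the rinses or the microscope settings. A rise followed by a fall is expected after 0.1–1 μM iberdomide, and washing again at 2 h does not rescue it. Drug retention is a possible explanation that has not been established, and more intensive washing remains untested.

The reduction costs little. Even with wild-type mouse cereblon, 10 nM gives a reporter half-life of roughly half an hour and removes close to nine-tenths in 6 h.

1. Treat chambers with 10 nM for about 6 h. If the line is new, include 1, 3 and 30 nM, and follow them all through recovery. The point between 10 and 100 nM at which relapse begins is unknown.
2. Rinse and add drug-free medium. Handle a vehicle chamber identically, and leave another chamber in drug throughout.
3. Acquire images before treatment and at 0, 3, 6 and 24 h after the exchange, with fixed settings. Always keep the 6 h frame, which exposes the relapse. Add frames before 3 h if you need a rate.
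4. Segment mCherry-positive cells and correct both channels for camera offset. From geometric mean intensities, calculate (EGFP − background)/mCherry, then divide by the matching vehicle ratio.
5. Adopt the lowest concentration that darkens the cells sufficiently and leaves the 6 h and 24 h values near or above the 3 h value. If the trace still turns downward, reduce the concentration again.

A successful recording should reach about 70% of baseline by 3 h and remain around there at 24 h. Incomplete restoration is normal. Do not force a steadily rising curve through the existing 300 nM data.

These expectations concern C-terminally tagged EGFP in mouse lines. Confirm degradation for any other protein, and titrate lower in human or cereblon-humanized cells, which can be 10–100 times more sensitive.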